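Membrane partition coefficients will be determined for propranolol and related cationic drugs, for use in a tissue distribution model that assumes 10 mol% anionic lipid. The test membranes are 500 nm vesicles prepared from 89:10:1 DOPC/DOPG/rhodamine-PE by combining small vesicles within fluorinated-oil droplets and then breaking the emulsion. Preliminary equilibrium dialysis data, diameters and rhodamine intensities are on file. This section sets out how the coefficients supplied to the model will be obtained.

The usual approach takes composition from the recipe and lipid concentration from fluorescence calibrated on the starting vesicles. Both are unreliable here. Relative to DOPG, only about a third as much DOPC and dye carries through fusion and release. A 10% recipe may therefore deliver around 25% DOPG, attracting cationic drugs more strongly, while dye depletion makes total lipid read low. Both errors would inflate the coefficients.

Preparation will be fixed first. One volume of 5.4 mM lipid with 20 mM Mg²⁺ will be combined with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Three minutes of homogenization near 29,000 rpm will be followed by perfluorooctanol release. Any peak under 200 nm will prompt a check for insufficient Krytox or magnesium, or excess lipid.

The decisive calibration will be LC-MS of a pilot lot and its parent mixture, with internal standards. Relative retention rᵢ is defined as a lipid's final standardized signal over its initial one, normalized to DOPG.

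Production lots will be formulated as xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), with tᵢ denoting the intended fractions. Planning values of one third for DOPC and dye imply about 3.6% starting DOPG. Those values derive from a different lipid ratio, and the compensation has yet to be demonstrated, so lots will be made at 2.5%, 3.6% and 5.5%. Vesicle counts will be tracked because such low DOPG may depress yield.

Acceptance will depend on LC-MS of each finished lot. Zeta potentials will also be compared with extruded vesicles of known composition in the dialysis buffer, recognizing that residual Krytox or Mg²⁺ can bias them.

Dialysis will then be repeated with accepted lots. Each coefficient will equal bound drug per mole of directly assayed lipid, divided by free drug concentration. If no lot qualifies, extruded vesicles will be substituted, since the model depends more on composition than on diameter.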